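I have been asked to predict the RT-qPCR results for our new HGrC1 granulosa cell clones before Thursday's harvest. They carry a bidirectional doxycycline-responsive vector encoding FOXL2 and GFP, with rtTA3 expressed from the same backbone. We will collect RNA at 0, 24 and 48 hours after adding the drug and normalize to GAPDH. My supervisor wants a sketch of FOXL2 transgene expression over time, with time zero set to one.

These readings will reflect every activator that binds the vector's operators, including any the host supplies. HGrC1 was immortalized with a Tet-Off system and still makes tTA. Before treatment, tTA will already drive FOXL2. Doxycycline releases tTA, and rtTA3 takes its place. I will therefore sketch a roughly flat line near one, labeled as high expression throughout, instead of the usual 10-100-fold rise. That flatness is inferred from the mechanism, so I will check untreated GFP and compare transgene Ct minus GAPDH Ct across samples before rescaling anything.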